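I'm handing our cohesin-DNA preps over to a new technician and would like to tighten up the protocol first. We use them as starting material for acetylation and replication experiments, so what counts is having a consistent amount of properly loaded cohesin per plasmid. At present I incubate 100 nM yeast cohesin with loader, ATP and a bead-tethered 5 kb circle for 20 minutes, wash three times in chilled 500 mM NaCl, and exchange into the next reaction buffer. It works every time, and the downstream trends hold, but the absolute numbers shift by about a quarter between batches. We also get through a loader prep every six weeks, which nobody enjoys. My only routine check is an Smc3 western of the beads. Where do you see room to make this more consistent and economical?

The biggest gain is in measuring what you load. Your protocol is sound, and a 25% shift is within what a western alone can produce. Bead-bound Smc3 can also include cohesin that is stuck or clamped on DNA without being fully loaded. I'd make these changes in order:

1. Measure cohesin per plasmid. Run a purified cohesin dilution series on each blot, use fluorescent detection, and quantify bead DNA by qPCR. Include beads without DNA and a no ATP reaction. First run one batch in triplicate to see how much scatter comes from the measurement.

2. Test a warm wash. Cold salt can spare loader-bound intermediates that encircle DNA before hydrolysis, though these are probably a minor fraction with ATP. Compare an added 60 minutes at 32°C in 500 mM NaCl without nucleotide against the same wash on ice, blotting for Smc3 and Scc2. Fully loaded cohesin should largely stay bound. Then linearize an aliquot and wash in salt to confirm that the remaining cohesin leaves. Linearization alone won't separate the states, since both slide off cut DNA. Adopt the step if it improves downstream consistency, and check it in both assays, since residual loader could contribute to them.

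3. Trade time for loader. Try 20, 60 and 120 minutes with your current, half and quarter loader concentrations. Pick the lowest that reaches your present loading on a plateau, where timing errors matter least. Then try 50 nM cohesin. Add ATP regeneration for longer incubations, and stay with shorter ones if background rises.

4. Make larger, qualified lots. Snap-freeze loader and cohesin in single-use, low-binding tubes at −80°C, and compare each new prep with the old one before it runs out. Check DNA density and circle integrity for each bead lot, since broken circles lose cohesin.

5. Write down the handling. Specify final salt, including what the protein stocks contribute, plus temperature, mixing, wash duration and the delay before the next reaction. Use master mixes and never let the beads dry.

For the handover, run three preps side by side with the technician and use them to set a provisional acceptance range. If loading is steady but the downstream numbers still move, look at the acetylation and replication reagents next.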